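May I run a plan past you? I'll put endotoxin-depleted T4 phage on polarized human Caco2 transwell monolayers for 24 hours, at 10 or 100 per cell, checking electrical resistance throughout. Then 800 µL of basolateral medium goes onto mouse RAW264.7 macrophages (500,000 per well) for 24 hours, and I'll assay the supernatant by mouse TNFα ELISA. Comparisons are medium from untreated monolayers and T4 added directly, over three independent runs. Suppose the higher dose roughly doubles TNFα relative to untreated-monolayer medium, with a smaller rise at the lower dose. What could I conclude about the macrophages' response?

The first thing I notice is that you're transferring conditioned medium, so whatever the Caco2 cells secrete will still be in the well when you sample it. Could their TNFα be what the ELISA picks up? They would have to release an amount comparable to the macrophages' output, and the assay would have to recognise it. But Caco2 cells are human, and mouse TNFα sandwich ELISAs generally have negligible cross-reactivity with the human protein, which your kit's datasheet will specify. Caco2 cells also make very little TNFα, whereas half a million RAW264.7 cells make plenty. So carryover won't explain a doubling, and the signal belongs to the macrophages.

Human TNFα can act on mouse TNF receptor 1, but any mouse TNFα induced that way would still be a real macrophage response to the medium.

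The comparison looks sound, too. Medium from untreated monolayers accounts for nutrient depletion and baseline epithelial secretions, the phage is endotoxin-depleted, and steady resistance would argue against gross leakage from the apical side.

So, if the pattern holds across your three runs, I'd conclude that basolateral medium from T4-exposed monolayers stimulates macrophage TNFα secretion in a dose-related way, reaching about twofold at 100 phage per cell. I'd show the concentrations from each run and analyse them paired by run, with n equal to three.

That describes the effect of the medium as a whole, which may contain both phage that crossed the cells and mediators the epithelium released. Your direct T4 arm helps put it in context by showing what phage does without an epithelium, bearing in mind that only a small fraction of an apical dose is likely to cross. I'd go ahead as planned and describe the result as a modest pro-inflammatory macrophage response to epithelial T4 exposure.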